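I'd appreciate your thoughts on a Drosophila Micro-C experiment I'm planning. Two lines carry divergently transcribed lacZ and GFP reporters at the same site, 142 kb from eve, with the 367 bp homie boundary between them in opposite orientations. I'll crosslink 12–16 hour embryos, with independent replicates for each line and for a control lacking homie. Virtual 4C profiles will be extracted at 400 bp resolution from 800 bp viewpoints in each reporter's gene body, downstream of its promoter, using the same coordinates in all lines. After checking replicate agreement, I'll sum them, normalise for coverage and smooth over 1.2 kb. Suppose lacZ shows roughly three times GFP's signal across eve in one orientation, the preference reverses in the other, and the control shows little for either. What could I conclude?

Let's follow a nucleus from collection to crosslinking. Its embryo is washed, dechorionated and shaken in fixative, and could become short of oxygen if left in a crowded clump. Might the contacts change before we capture them? Some could, but both reporters sit in the same nucleus and share every wait. Handling might weaken the signal, but it offers no plausible way to favour lacZ in one line and GFP in the other across independent collections. At 12–16 hours only a minority of cells express eve, so what we capture is an average over many tissues, mostly with eve silent.

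Next the fixed chromatin is digested and ligated. Our two viewpoints have different sequences and nucleosomes, so one may be recovered more efficiently, and a hand-picked window nearer homie could collect more of its contacts. Could that give us threefold? In a single line, conceivably. But we use the same coordinates in every line, so a fixed bias would keep favouring the same reporter. If lacZ had a twofold technical advantage, a true threefold preference that reverses would appear as sixfold one way and 1.5-fold the other. It couldn't create the reversal. Inverting 367 bp shifts the pairing site by a few hundred bases at most, which is unlikely to redirect contacts that much across the whole eve region. Sliding the windows along each reporter is an easy confirmation.

We can therefore conclude that homie promotes physical contact between the transgene and eve across 142 kb, and that its orientation determines which flanking reporter is preferentially brought close. The control shows that the insertion site and reporters alone do little. This fits orientation-specific pairing with the endogenous eve boundaries, although identifying the required partner would take boundary deletions, and showing that contact activates a reporter would take expression measurements.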